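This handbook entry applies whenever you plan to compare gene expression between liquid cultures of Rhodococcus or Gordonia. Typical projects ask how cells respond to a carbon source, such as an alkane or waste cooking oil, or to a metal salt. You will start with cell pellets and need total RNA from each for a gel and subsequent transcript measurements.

1. Collect about 10 mg of wet cells. Skip the 1–3 mm steel beads, which seldom yield visible rRNA from these genera, even with the kit below.
2. If the culture grew on cooking oil, wash with 500 µL of 0.1% Tween 80, then 500 µL of 0.5% NaCl. Unwashed pellets of some Rhodococcus strains usually fail.
3. **Incubate in 100 µL of 40 mg/mL lysozyme at 37 °C for 1 h.** Less might suffice, but brief room-temperature exposure to 2 mg/mL is reported to fail in one Rhodococcus species.
4. For oil-grown cells, also add 10% SDS during lysis, 10 µL at a time, until clear. The washes are only known to work alongside SDS. Most other cultures need none.
5. **Purify with the RNA Solo silica column kit.** This pairing gives rRNA bands with few exceptions, whereas substituting TRIzol LS fails in at least one strain.
6. Run a gel, because integrity differs between preparations. A 23S:16S ratio near 1.5 is typical.
7. Take preparations with ratios above 1 forward to DNase treatment and your assay, including no-RT controls to detect leftover DNA.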